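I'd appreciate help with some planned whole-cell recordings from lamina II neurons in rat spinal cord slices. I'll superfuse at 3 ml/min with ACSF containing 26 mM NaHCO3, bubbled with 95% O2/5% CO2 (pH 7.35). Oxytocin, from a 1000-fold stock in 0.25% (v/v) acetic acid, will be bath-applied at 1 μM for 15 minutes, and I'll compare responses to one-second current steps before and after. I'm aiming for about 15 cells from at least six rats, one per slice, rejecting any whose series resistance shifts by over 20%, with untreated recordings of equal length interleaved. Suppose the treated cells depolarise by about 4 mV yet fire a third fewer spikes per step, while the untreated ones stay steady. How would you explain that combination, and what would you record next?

Let's start with what else enters the bath. Our stock is about 44 mM acetic acid, so the slice sees 44 μM. Against 26 mM gassed bicarbonate, that shifts pH by roughly a thousandth of a unit, far too little to matter. Washout during whole-cell recording could also reduce firing, but our time-matched cells stay steady, so we can attribute the change to oxytocin.

Now, resting voltage and spike output needn't move together. If oxytocin opens a conductance that reverses above rest, we get depolarisation along with lower input resistance, so each step moves the voltage less. That could be a cation conductance in our cell, or GABA and glycine input from excited interneurons, depending on our pipette chloride. Alternatively, sitting 4 mV higher could inactivate enough sodium channels to cut a train short. A shunt predicts higher rheobase and smaller voltage deflections, whereas inactivation predicts slower, smaller spikes that fail late in the step.

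Our best working explanation is therefore a depolarising shunt, possibly helped by sodium channel inactivation. Next we record input resistance, rheobase and full firing curves, both at the new resting potential and with bias current restoring the original one. If firing recovers, and depolarising untreated cells by 4 mV mimics the loss, voltage alone explains it. If it stays low with reduced resistance, we favour the shunt. We then repeat with GABA-A, glycine and glutamate receptors blocked to separate network from intrinsic effects, and confirm specificity with an oxytocin receptor antagonist.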